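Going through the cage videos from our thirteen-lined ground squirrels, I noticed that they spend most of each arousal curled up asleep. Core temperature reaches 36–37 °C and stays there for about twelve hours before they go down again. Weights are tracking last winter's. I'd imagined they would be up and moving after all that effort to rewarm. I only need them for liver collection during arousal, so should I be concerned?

No, this is normal. Ground squirrels spend most of each interbout arousal asleep, and about twelve hours at 36–37 °C is typical for thirteen-lined squirrels. Why they rewarm is still debated, but the benefit seems to come from being warm, and moving around would only burn more fat. With weights tracking last winter's, you can go ahead as planned.

A sleeping squirrel at that temperature is a valid arousal sample. What matters more for liver is timing, because metabolites and gene expression shift over those twelve hours. I'd collect at a fixed point, such as three to four hours after core temperature passes 35 °C, which is safely clear of both rewarming and re-entry. Go by the temperature trace, since sleep and torpor look much alike on video.

Use spontaneous arousals if you can. Inducing them by handling is easier to schedule, but it adds stress and cuts the torpor bout short, so stick to one method throughout. Record the preceding bout length and how far into the season each animal is.

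On the day, have everything ready before opening the cage, as they will wake quickly. Keep the anaesthetic and time to freezing consistent, take the same lobe each time, and freeze-clamp it in liquid nitrogen straight away if you want metabolites or phosphoproteins.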